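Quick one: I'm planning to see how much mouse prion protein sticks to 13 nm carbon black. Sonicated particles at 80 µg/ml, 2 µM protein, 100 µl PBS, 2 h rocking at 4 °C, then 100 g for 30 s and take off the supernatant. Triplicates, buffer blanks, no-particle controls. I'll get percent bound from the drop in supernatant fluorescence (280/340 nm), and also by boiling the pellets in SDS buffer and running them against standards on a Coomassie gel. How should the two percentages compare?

The spin is what decides this. At 100 g for 30 s you'll only pellet agglomerates several microns across. Carbon black does clump in PBS, but sonication and a protein coat are likely to leave some finer material suspended.

Would that be enough to matter? Carbon black absorbs strongly at both 280 and 340 nm, and 80 µg/ml should give an absorbance of very roughly 3 per cm. If just a tenth stays up, you could lose about half the free protein's signal in a 1 cm cuvette, or a fifth with a 3 mm path. You'd score that loss as binding, and neither buffer blanks nor no-particle controls would correct it. Meanwhile, the gel misses protein on unpelleted particles and anything SDS fails to strip off.

Spin at about 20,000 g for 30 minutes, check that a protein spike fluoresces equally in supernatant and buffer, and run the supernatants on the gel too.

As written, expect fluorescence to give the higher percent bound, possibly by a lot, with the true value probably between the two.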